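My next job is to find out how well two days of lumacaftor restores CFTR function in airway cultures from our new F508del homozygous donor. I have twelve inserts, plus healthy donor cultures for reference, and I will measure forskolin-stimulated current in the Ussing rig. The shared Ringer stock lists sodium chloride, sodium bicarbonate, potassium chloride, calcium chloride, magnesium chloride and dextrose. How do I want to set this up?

That stock contains no phosphate, so I could lose around two-thirds of the rescued current and wrongly label this donor's cells poor responders. The healthy cultures would show no detectable loss, so taking a ratio should not save me.

I will make fresh Krebs-Ringer with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄. Sodium stays in the apical half, with 10 μM amiloride to quiet the sodium channels. After stimulation I will measure the CFTRinh-172-sensitive current, and I will log percent of wild-type as a value for this buffer only.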